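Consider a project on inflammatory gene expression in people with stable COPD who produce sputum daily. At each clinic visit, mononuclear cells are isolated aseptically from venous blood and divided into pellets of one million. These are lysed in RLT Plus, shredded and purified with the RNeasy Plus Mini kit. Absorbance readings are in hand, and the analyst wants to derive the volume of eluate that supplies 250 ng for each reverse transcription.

These cells come from aseptically handled blood, so they are essentially free of bacteria. Absorbance counts RNA plus residual DNA, and the eliminator column removes only DNA released by lysis. In sputum, bacteria probably survive lysis and carry DNA past it, which calls for ceramic bead vortexing beforehand. Here the buffer opens every cell, so residual DNA should be negligible and the usual preparation stands. The concentration in ng/µL is therefore 40 × A260 for a 1 cm path, and the required volume in µL is 250 divided by that concentration.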